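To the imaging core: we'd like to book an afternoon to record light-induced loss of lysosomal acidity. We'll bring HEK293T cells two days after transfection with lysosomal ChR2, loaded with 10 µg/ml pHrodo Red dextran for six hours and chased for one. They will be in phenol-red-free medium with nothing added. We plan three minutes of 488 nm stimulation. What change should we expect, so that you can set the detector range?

Thanks for the details. Your plan treats the organelle as a sealed bag with a hole to be opened, whereas its membrane also holds a working pump. The two are electrically coupled, so charge escaping through the hole can speed the pump, and the contents needn't move the way the hole suggests.

That is probably why ChR2 acidifies HEK293T lysosomes when V-ATPase is active, as yours will be. The explanation is unproven, but you should expect pHrodo to brighten over roughly 70–150 seconds. If we set the baseline near the top of the range in anticipation of dimming, we would clip the response. Reading that brightening as higher pH would also be wrong, since pHrodo gains signal in acid.

Although ChR2 passes protons, it alkalinises lysosomes only after the pump is blocked with bafilomycin A1. To record lost acidity in untreated cells, please bring cells coexpressing the lysosomal chloride pump NpHR3.0 and lysosomal pHluorin, plus a tag-and-reporter control. We'll stimulate at 594 nm, image with dim 488 nm light, and leave headroom for pHluorin to brighten over one to three minutes.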